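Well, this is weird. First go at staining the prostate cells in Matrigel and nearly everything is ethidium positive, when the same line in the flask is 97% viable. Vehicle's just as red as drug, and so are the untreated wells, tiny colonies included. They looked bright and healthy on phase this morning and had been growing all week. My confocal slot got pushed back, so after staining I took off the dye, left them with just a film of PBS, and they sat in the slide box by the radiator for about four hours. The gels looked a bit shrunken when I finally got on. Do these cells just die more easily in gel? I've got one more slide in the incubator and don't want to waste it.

They almost certainly dried out and died during those four hours by the radiator. Shrunken gels fit that, as does uniform death in untreated wells and tiny colonies that looked healthy that morning. Prostate lines generally do well in Matrigel, and this slide tells you nothing about the drug.

For the remaining slide, I'd do the following.

1. Leave it in the incubator until your slot is certain, and check it on phase before starting.

2. Stain one untreated well first, if you can, and check it on any fluorescence microscope. About 2 µM calcein AM and 4 µM ethidium homodimer for 30 to 45 minutes at 37°C is usual.

3. Use warm, serum-free, phenol red-free medium, since cold liquid softens Matrigel. Keep the gels fully covered, with around 300 µL per well in an eight-well slide.

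4. Image within an hour, with the lid on. You can leave the dye in. If you're delayed, return the slide to the incubator in complete medium and restain later.

5. Kill one spare well with 70% ethanol just before staining, and use it to set the red gain.

If the fresh test well is also red, check that the signal is nuclear, then recheck the dye dilution and gain before staining the rest. Should the confocal fall through again, widefield images will do for scoring viability.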